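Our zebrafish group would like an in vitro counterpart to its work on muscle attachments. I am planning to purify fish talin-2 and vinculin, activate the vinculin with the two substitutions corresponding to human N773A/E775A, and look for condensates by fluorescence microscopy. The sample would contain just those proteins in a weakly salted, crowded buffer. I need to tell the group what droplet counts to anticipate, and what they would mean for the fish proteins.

Droplets in this assay depend on vinculin binding talin, and vinculin must open before it can bind. Its head grips its tail at two places. With the human proteins in crowded, low-salt solution, releasing both gives droplets, whereas releasing one gives none, as do wild type and the D1 fragment. My planned substitutions address only one place. I can't assume fish proteins follow the same rule, but a count of zero is a serious possibility, and it would not show that they are unable to condense.

Here is how I will find out.

First, I will align the vinculins and make a full-length fish construct matching all of N773A, E775A, K944Q, R945Q and K1061Q. I will also prepare the double mutant, wild type, and the five-change protein with the equivalent of A50I, which blocks talin binding in the human protein. The fluorophore goes on talin.

Second, I will borrow a buffer that works for the human pair: 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus 15 mM glucose, 20 µg/mL catalase and 100 µg/mL glucose oxidase.

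Third, I will premix each pair, dilute, and count after an hour at room temperature, using three protein concentrations at the same final salt. Human talin-2 L435G with human five-change vinculin will be my positive control.

Last comes the reading. Droplets with wild type or the A50I equivalent would suggest nonspecific condensation or talin that is already open, so I would recheck salt and the talin prep. With those controls clear, droplets from the double mutant would mean one released contact is enough here. Droplets from only the five-change protein would match the human pattern.

I will tell the group to expect possibly nothing from the original design, and order all four constructs together.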